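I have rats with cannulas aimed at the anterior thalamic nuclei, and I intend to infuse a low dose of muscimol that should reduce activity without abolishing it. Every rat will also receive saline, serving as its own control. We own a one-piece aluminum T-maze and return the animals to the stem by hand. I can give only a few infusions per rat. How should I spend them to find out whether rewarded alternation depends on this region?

Divide the infusions between standard trials and trials with the maze rotated between runs, and arrange this before training. With incomplete inactivation, a rat may get by on the dents, joints, and reflections that distinguish your arms. Those survive wiping, so you could spend every infusion on a task that conceals the impairment.

Replace the T with a symmetrical plus maze on a pivot, since turning your present maze would move the start. Provide prominent wall landmarks. Train for roughly twelve eight-trial sessions, followed by at least four rotation sessions without infusions.

For a rotated trial, force the sample from south, pick up the rat, and swing the maze 90° or 180° in a balanced, unpredictable order of angles and directions. Close the northern arm, restart from south, and reward the opposite room location. Aim for a 10-second gap and equal handling in both tasks.

Counterbalance the four drug and task combinations. Check that saline accuracy stays well above 50%, and test the drug-by-task interaction before saying the versions differ. Even then, greater difficulty remains a possible explanation.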